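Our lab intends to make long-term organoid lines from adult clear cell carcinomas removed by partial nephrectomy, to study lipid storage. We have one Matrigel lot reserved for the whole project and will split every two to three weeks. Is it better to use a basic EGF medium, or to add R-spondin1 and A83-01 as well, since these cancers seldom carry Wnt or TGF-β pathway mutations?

**Accepted answer:** Matrix variation is the usual headache in long projects, and your single lot disposes of it. The weak point is the assumption that an unmutated pathway needs a supplement, applied to tissue containing several cell types.

Cells with an intact pathway may be indifferent to that supplement, while their neighbours flourish on it. Something added as insurance then speeds the replacement of your target.

Surgical kidney tumour samples can include normal epithelium. As its share rose, you would probably see less stored lipid, and might conclude that clear cell cancers lose the trait in culture when you were really losing the cancer.

Go with the basic medium. These tumours generally depend on EGF (50 ng/mL is a conventional start), but form organoids without R-spondin1 or A83-01, each of which boosts normal kidney. That's an observation without a known mechanism, and it doesn't guarantee pure cultures.

To confirm it locally, seed equal numbers of tumour and adjacent normal cells separately in fully supplemented medium and in versions missing one factor apiece. After a fortnight, lacking either additive should leave tumour counts about level and reduce normal counts. Keep the normal arm, because it alone tells you whether an omission is selective.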